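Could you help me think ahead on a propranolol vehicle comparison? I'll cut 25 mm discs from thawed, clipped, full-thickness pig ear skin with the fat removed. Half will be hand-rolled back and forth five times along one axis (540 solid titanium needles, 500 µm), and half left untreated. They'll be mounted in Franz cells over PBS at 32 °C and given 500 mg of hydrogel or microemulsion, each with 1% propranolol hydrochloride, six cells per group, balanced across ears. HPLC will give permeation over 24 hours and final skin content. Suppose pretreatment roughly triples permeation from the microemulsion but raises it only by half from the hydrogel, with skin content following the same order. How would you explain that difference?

Most likely, the microemulsion makes better use of the needle channels. Rolling breaches the stratum corneum, the main barrier to ionised propranolol, so delivery depends more on how well the vehicle supplies those openings. A fluid microemulsion with low surface tension can wet and fill them, whereas a viscous gel tends to bridge them and may release drug more slowly. More drug entering the tissue raises both skin content and permeation, as in your scenario.

Compare absolute amounts too, since a higher untreated flux from the gel would make the same added delivery look like a smaller fold increase. Viscosity and membrane release measurements would help separate channel filling from release rate.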